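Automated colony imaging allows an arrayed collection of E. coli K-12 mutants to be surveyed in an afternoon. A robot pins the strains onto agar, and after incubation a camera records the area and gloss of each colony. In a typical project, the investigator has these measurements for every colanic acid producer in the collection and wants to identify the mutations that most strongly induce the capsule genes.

The customary analysis sorts strains by image score, but that score can chiefly reflect polymer shedding. Strongly induced mutants with anchored capsule may fall near the bottom. How often this happens is unknown, so retest faintly mucoid producers alongside conspicuous ones.

Match the screen's medium and temperature, and rank by *wza* RT-qPCR in exponential and stationary cultures, normalizing to 16S rRNA and then the parental strain. Inspect centrifuged wells for turbidity before aspirating, because cells that retain capsule can remain suspended. Images alone leave the order of induction unresolved.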